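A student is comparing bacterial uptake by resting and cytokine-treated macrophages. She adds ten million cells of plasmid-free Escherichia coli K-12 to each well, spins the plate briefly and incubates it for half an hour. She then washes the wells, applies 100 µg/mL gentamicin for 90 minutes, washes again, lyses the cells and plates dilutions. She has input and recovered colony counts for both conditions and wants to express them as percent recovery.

**When would this dose and spin mislead her?**

They can mislead with Bordetella bronchiseptica. Its cytotoxicity favors a 30-minute treatment, in which clearing outside bacteria can take about 1 mg/mL, and spinning hastens macrophage damage.

**Does that concern apply here?**

No. She used K-12, a gentamicin-sensitive, noncytotoxic enteric strain. Her dose and exposure are conventional for that organism, and a brief spin is appropriate.

**How should she proceed?**

She should keep her protocol, calculate 100 × recovered count / input count after correcting for dilution, and compare the two conditions.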